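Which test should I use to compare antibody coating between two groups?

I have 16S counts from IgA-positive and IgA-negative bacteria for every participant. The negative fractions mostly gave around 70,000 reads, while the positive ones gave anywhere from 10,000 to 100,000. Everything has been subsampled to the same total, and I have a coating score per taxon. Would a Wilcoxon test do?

Your positive libraries range from far shallower than their partners to somewhat deeper. That mismatch can affect scores despite equal subsampling, and Wilcoxon cannot adjust for it.

Using the original totals, calculate d = log2(positive reads / negative reads) per participant. For each taxon, fit score ~ group + d + batch, bootstrap the estimates and correct for multiple testing. The depth effect is poorly characterized, so test d and show results with and without it. Also plot d by group, because little overlap means the comparison stays confounded.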